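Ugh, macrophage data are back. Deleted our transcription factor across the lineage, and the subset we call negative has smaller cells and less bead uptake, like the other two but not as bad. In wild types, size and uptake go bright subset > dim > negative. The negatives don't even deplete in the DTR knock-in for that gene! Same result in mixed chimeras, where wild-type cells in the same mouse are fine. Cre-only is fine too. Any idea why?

My bet is that your negatives express a little of the factor. Size and uptake track brightness in wild types, and deletion hurts the negatives least, which fits the bottom end of a dose response. Surviving toxin only shows that they have too little receptor to be killed under your regimen. The chimeras and Cre-only controls already argue against an environmental effect or Cre toxicity.

Next likeliest is that they expressed it earlier, as precursors or while passing through the dim state. Lineage deletion would leave a lasting defect, while a short toxin course would spare the mature cells. The third possibility is that deletion lowers your subset markers, so defective bright or dim cells slide into the negative gate.

The quickest test is to sort all three wild-type subsets, taking negatives well clear of the dim boundary, and run RT-qPCR within the floxed exon. Use knockout negatives as your true zero, and confirm their deletion on genomic DNA. If you have a good antibody, compare intranuclear staining too, since a shift of the whole peak distinguishes low expression from a few contaminating dim cells.

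Meanwhile, reopen your chimera files. Excess knockout negatives with a matching loss of the other subsets would suggest shifted identity, so regate using independent markers. Also compare uptake within matched forward scatter windows, because smaller cells may take up fewer beads simply through size.

If you find expression, rename the subset "low" and you have a consistent story. If they really are blank, delete acutely in sorted mature negatives, using an inducible Cre or Cas9 RNPs, and assay about five to seven days later alongside control-treated cells. A new defect means they still need the factor, whereas normal cells favor an earlier requirement, provided deletion was efficient. Fate mapping with Cre driven from the gene's own locus is the slower fallback for showing that history.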